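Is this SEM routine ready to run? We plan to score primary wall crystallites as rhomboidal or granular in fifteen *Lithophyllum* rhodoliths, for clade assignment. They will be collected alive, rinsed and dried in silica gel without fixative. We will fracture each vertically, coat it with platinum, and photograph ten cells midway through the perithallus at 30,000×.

Best answer: Most people would ask about acidic fixative etching the carbonate, but you aren't using any. I'd ask instead why all ten cells come from one tissue. When a character looks different in different parts of an organism, the sampling position helps to decide the score, and neighbouring cells can agree perfectly while all misleading you.

Your position is the perithallus, where primary crystallites can look ragged or granular, possibly through dissolution and recrystallization, though that is unproven. You could label a plate-bearing specimen granular and put it in the wrong clade.

Score the hypothallus, where the rhomboids tend to be most regular. At low magnification, find the basal cells against the substrate, or prostrate cells growing over the roof of a buried conceptacle. Then zoom in on the boundaries between adjacent filaments and examine the outermost wall layer face-on. You are looking for thin, tightly packed rhomboids about 0.3–0.4 µm across. Confirm the shape in several cells and note the tissue.

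Results from other labs are mixed, so image both tissues in your first few specimens to see whether they differ. If you find granules above and rhomboids below, take the score from the hypothallus.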